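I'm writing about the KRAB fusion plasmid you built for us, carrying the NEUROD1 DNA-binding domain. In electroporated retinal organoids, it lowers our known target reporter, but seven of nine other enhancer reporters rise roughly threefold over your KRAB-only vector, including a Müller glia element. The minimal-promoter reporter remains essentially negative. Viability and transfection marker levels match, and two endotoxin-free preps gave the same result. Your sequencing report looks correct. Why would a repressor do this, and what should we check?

My first suspicion is a general background rise. A repressor fusion can lift even unrelated enhancers a few fold, and subtracting the repressor-only control doesn't remove that. Your minimal promoter is too near background to reveal it, and matching marker levels don't exclude it.

Use the Müller element as a reference, ideally with other unrelated enhancers, since NEUROD1 can affect glial fate. Divide each candidate's fold change by the reference's, and call specific upregulation only if that ratio clearly exceeds 1 in two independent experiments. So far, your threefold rises are indistinguishable from background, however significant.

The cause is uncertain. Free KRAB isn't necessarily inert, and if it depresses enhancer reporters, the fusion would appear to activate them. The fusion could also soak up KAP1, relieving silencing of plasmids, or sequester E proteins through its helix-loop-helix domain. A lower dose should help. Or repressing NEUROD1 targets could keep cells progenitor-like or push them toward glia. An earlier readout or inducible fusion would limit that.

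I'd run your target, the Müller element and another rising reporter with empty vector, KRAB-only, the fusion and a basic-region mutant that cannot bind DNA. Include the fusion at a third and a tenth of its dose, keeping total DNA constant, and read at about 48 hours and your usual endpoint.

If the fusion matches empty vector on the rising reporters and KRAB-only sits below both, the control is responsible, so replace it. If the mutant also raises them above empty vector, suspect titration. A late rise requiring DNA binding points to an indirect or fate effect, so stain electroporated cells for SOX9, VSX2 and OTX2.

Should no dose separate the effects, use NEUROD1 knockdown and E-box mutations in the reporters to identify real targets.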